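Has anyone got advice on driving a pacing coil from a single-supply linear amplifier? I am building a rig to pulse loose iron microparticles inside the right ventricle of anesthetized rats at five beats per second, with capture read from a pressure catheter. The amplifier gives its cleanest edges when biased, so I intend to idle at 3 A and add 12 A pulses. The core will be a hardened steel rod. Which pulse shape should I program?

Program square pulses, 40 ms on and 160 ms off, but get rid of the idle current first. A baseline one-quarter of the pulse size all but abolishes capture in rats at your rate. Enough iron remains, and it will pace once you change to brief pulses from zero. You don't need especially sharp edges, either, as rise and fall times of about 20 ms work.

Replace the rod with a low-coercivity core too. Hardened steel stays magnetized after the current stops. Whether a small leftover field hurts is unknown, but the setup known to work lets it disappear. Measure the actual coil current to confirm that it reaches zero.

If you want to keep a much smaller bias, count pressure beats with it, then cut it without reinjecting. A gain means the bias must go. If nothing paces either way, check the particle load, coil position and field. Other results need separate, freshly loaded rats, because the second run is already fading.

Build for zero idle current, and accept some washout and typically 4–20 seconds of capture.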